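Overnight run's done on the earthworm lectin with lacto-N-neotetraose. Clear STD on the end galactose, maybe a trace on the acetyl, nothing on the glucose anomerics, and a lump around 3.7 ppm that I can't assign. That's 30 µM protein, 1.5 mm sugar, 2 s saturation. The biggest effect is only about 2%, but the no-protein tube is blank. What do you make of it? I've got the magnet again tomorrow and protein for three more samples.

That looks like real binding through the terminal galactose, as expected for this lectin. With a blank control, 2% is respectable for a small protein. The lump is probably mostly galactose ring protons, but record it as undetermined. Leave the acetyl as tentative, and remember that water suppression can hide anomerics. The GlcNAc could still matter, since STD misses hydroxyl contacts.

Tomorrow, run the existing tube at 0.5, 1, 2 and 3 s saturation and compare initial slopes, since relaxation biases a single time point. Assign the lump with TOCSY and HSQC on your blank.

Use one new sample at 60 µM protein and 10 °C for more signal, and another with 1.5 mM lactose to see whether the galactose pattern matches. Keep the third spare, or use it with 1.5 mM methyl β-galactoside to test whether galactose alone suffices.

Finally, spike the original with 30 mM lactose. If the acetyl trace disappears, it probably reflects specific binding.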